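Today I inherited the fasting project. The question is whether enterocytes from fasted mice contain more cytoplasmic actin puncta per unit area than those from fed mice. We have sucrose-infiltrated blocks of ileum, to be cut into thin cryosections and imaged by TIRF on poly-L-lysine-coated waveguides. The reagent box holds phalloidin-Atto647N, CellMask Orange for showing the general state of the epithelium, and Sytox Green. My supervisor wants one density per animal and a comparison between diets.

Phalloidin and CellMask, used on the same section on a waveguide, leave dense bright spots of actin label that phalloidin alone does not. The evanescent field extends only about 150 nm and peaks at the surface, so my counting script could easily score those deposits as puncta. Moving to Atto565 would solve nothing, since it suffers from the pairing too.

I only need membranes for context, so they can come from the next section. This is my plan for each animal.

1. I'll collect two consecutive sections on different chips and never let them share liquid.
2. I'll remove the sucrose-methylcellulose with PBS at 37 °C, three times for 10 minutes, because leftovers hide binding sites. If staining varies, I'll adjust this first. Some preparations work with 20 minutes at 0 °C.
3. The counting chip gets phalloidin at about 1:100, and the context chip gets CellMask at 1:2,000. Each incubation is 15 minutes in PBS at room temperature, followed by two 5-minute washes.
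4. Both get Sytox Green at 1:500 for 10 minutes, two more washes and mounting. The nuclei will help me match regions, though I can't assign a punctum to a particular membrane across sections.
5. Because CellMask sticks to the chip, I'll send light through that waveguide until the background outside the tissue plateaus, then record. The tissue signal should generally hold for over five minutes.
6. Before counting, I'll verify that brush borders are labeled and that the waveguide beside them has no spots.
7. I'll divide puncta by cytoplasmic area within the actin images, then compare diets with animals as replicates.

The evidence is thin, and neither the mechanism nor the size of the bias is known, so I can't assume it would cancel between diets. I can check by imaging spare sections with phalloidin alone and with both dyes at identical settings. Deposits with phalloidin alone would send me looking for another cause.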